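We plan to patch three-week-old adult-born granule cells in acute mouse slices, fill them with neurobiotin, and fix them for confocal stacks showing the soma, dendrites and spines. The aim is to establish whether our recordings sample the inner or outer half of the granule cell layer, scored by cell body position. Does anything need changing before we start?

Best answer: You are reading anatomy after manipulating live cells, and preparation can erase features that were there beforehand. Serum starvation, for instance, can silence cultured cells' stimulation of their own receptors, probably by depleting a growth factor they make.

Your cells may well be affected. However bright the fill, and despite the spine gains seen in sliced CA1, they can show roughly 45% fewer spines than perfusion-fixed cells, perhaps by retraction. Anyone counting spines should trust treatment ratios above absolute densities.

But your score is the position of the cell body, which reads the same with half the spines or all of them. Run the protocol unchanged and assign each cell to its half.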